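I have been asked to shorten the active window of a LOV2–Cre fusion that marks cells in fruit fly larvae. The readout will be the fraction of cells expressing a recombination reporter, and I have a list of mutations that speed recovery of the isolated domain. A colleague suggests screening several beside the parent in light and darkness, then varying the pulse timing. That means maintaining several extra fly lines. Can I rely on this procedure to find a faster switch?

A recombination reporter accumulates every event, whether it occurs during my pulses or days earlier. If I built one mutant and scored only illuminated larvae, I could mistake a constantly active enzyme for an excellent switch. That is a real risk, as both fast and slow recovery mutations often make LiCre, the LOV2–Cre fusion, markedly active in unilluminated yeast. Others lose the light response. Labs have not all found the same thing, so I need to see what happens in my flies.

The light and dark screen is the dependable part, since it directly measures the background I would have to live with. I will rear several variants beside the parent, at one temperature and to the same age, giving half of each group my intended pulses. I will tabulate dark labelling on its own and discard lines that leak or do not respond.

The pulse comparison is less direct, though it seems a reasonable way to separate quick shutoff from a feeble enzyme. I will use 10- and 60-second periods, each at 10%, 30% and 50% illumination, with the parent in every run. A quicker variant ought to fall behind when light is sparse and approach the parent when it is plentiful. If it stays equally far behind throughout, I have no grounds to call it faster.

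For a rate, I will fit deactivation and maximum reaction rate separately for mutant and parent, repeat the fit assuming one, two, three or four active subunits are required, and compare the mutant-to-parent ratios. My list cannot replace this. T418S remains switchable in LiCre, but its inferred shutoff gains roughly twofold at best, while a different assay gives over tenfold for the isolated domain.

The procedure may turn up no winner, but the extra lines are worth making. I will adopt one only if its background and timing both suit the experiment, and otherwise reschedule the light for the parent.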